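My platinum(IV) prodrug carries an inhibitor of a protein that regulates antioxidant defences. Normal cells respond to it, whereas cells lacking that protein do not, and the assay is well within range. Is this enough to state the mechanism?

Not yet, because the deletion may also weaken the reduction that switches your prodrug on. Test free cisplatin alongside it, since cisplatin skips that step. Then measure total platinum, intact prodrug and released inhibitor in both genotypes at several times. Reduced release with similar uptake reveals an activation defect, while matching uptake and release support target dependence. Glutathione readings cannot decide this, as protein cysteines may drive reduction. Experience differs across labs, so check your compound before claiming more than an absent response.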